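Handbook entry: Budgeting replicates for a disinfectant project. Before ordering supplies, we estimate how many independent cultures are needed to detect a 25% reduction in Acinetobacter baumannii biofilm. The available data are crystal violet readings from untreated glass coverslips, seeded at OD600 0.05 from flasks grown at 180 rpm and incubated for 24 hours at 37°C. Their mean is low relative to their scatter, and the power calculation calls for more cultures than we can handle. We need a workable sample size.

Low control readings often originate in the starter flask. Shaken cells lay down much less biofilm on glass than cells grown still, even after adjustment to identical OD. A quarter of that small signal is easily lost in staining noise, which inflates the required sample size.

1. Grow at least three independent starters without agitation in low-salt LB for about 24 hours at 37°C. This tackles the weak signal, which extra replicates cannot raise.
2. Grow shaken counterparts of equal age, because the improvement cannot be predicted precisely for your strain.
3. Mix at harvest, dilute directly to 0.05, and run the coverslip assay. An intervening shaken passage could forfeit the advantage.
4. Subtract blanks and divide the static mean by the shaken mean to confirm the gain.
5. Estimate cultures per group as 16 × [SD / (0.25 × mean)]², using only blank-corrected static values. This approximates 80% power at a two-sided 5% level. Add a margin, since small pilots estimate scatter poorly.
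6. Keep that starter procedure throughout the project, because changing it invalidates the estimate.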